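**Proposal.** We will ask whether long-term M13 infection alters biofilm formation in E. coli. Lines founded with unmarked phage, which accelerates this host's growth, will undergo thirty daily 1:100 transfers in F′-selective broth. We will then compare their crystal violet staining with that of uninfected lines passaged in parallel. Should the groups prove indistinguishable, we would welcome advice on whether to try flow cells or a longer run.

**Review.** Many readers will fear that adaptation to broth alone changes adhesion, but the parallel controls account for that.

My concern is that the condition under study is established at the start and assumed thereafter. A nonessential element outside the chromosome can be shed over successive divisions, so that a treated group gradually becomes an untreated one.

Here the broth secures F′ but not M13, which can disappear from most populations within twenty transfers even when it benefits growth. The probable reason is that some daughters receive no phage genome. Matching stains could then be misread as evidence that infection has no effect on biofilms. Flow cells would inherit that error, and a longer run would allow more loss.

The next step should be a phage assay, because rapid growth can persist after infection ends. Spot filtrates from all lines, including controls, on 0.7% agar containing susceptible ancestor, and examine negative lines by PCR. If losses appear, repeat the experiment with about 1% uninfected ancestor, freshly grown from frozen stock, added to both groups at each transfer. This can retain the phage while leaving the hosts room to evolve, although the best fraction is unknown. Confirm production every five passages and before staining.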